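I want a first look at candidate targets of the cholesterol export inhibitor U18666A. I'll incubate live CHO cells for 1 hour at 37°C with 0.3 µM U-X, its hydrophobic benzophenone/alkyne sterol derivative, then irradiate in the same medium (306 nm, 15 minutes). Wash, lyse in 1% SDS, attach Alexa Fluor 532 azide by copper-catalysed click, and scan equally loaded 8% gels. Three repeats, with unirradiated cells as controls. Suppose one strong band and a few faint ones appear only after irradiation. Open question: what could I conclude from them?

There is no sample with excess unlabelled U18666A. A hydrophobic sterol probe concentrates in membranes, and excited benzophenone reacts with nearby C–H bonds whether or not it occupies a binding site. Unirradiated cells control for click background and light-independent labelling, but specific and incidental crosslinks both need UV. The low concentration and sparse pattern are encouraging, yet intensity also reflects protein abundance and crosslinking efficiency. The strong band could be an abundant membrane protein, while the real target is faint or unseen.

The bands therefore show that proteins of those apparent sizes lie close enough to U-X to be crosslinked in live cells. They make a starting list, but cannot yet be ranked as U18666A targets, even if all three repeats agree.

Add parallel samples with roughly 20-fold excess U18666A (6 µM), ideally alongside an inactive analogue, and confirm that U-X itself blocks cholesterol export. Bands that fade with the active drug while others persist are the ones to identify by mass spectrometry.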